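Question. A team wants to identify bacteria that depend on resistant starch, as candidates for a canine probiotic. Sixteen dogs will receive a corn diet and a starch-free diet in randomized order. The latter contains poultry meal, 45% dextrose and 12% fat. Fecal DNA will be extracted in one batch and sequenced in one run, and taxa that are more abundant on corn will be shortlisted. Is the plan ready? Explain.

Model answer. Batch effects are the usual objection, but all samples will be processed together. The weakness is that the comparison makes two changes at once, withdrawing one ingredient and adding a great deal of another. Whenever the addition disturbs the subject, that disturbance is indistinguishable from the effect of the withdrawal.

Here the addition is dextrose, which at this level can cause diarrhea in dogs, probably osmotically. Dozens of taxa may shift, while fecal pH rises and short-chain fatty acids fall. The team could end up culturing organisms that merely fare badly during diarrhea. By contrast, tolerated diets spanning about 0.5–2% resistant starch may differ in almost no taxa, and little in total fatty acids.

The plan is therefore not ready. Since laboratories disagree on this effect, the team should test tolerance in a pilot, preferably with a control rebuilt from digestible starch, such as the corn recipe thoroughly extruded. It should also feed several assayed levels of resistant starch. Stool scores must be inspected before sequences, with a target of 3.5–4 where 1 is liquid and 5 is hard. Any diet causing diarrhea should be reported as such, and the shortlist drawn only from contrasts between tolerated diets.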